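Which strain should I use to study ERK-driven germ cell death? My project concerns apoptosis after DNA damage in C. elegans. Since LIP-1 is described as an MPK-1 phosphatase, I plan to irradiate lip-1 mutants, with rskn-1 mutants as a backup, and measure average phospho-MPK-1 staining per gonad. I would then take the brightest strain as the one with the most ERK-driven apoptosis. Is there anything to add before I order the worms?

Add corpse counts and genetic interactions, because brightness cannot make that choice for you.

Your backup shows why. Removing rskn-1 adds signal at the gonad loop, but suppresses activated Ras's small oocytes at 25 °C and enlarges weak mpk-1 oocytes at 20 °C. Conceivably, RSKN-1 feeds back on MPK-1 while also helping it act on oocytes. Those interactions concern oocytes, so apoptosis might or might not follow suit.

For lip-1, assume no direction. Depending on the lab, staining is reduced, normal or locally increased, even with the same allele. LIP-1 does act as an inhibitor in some settings. In particular, mutants can have less bulk phospho-MPK-1 and still show extra damage-induced apoptosis that weak mpk-1 suppresses. Your ranking could discard the very strain you want.

Here is what I would do.

1. Prelabel each genotype's gonads with its own marker antibody. Combine them with wild type and incubate in dpMPK-1 antibody at 1:400 overnight at 4 °C.
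2. Image everything on a single slide, using wild type to fix the exposure.
3. Replace the gonad average with four scores: early pachytene, midpachytene, loop and proximal oocytes.
4. Most importantly, combine each mutation with mpk-1(ga111ts) and, separately, with let-60(ga89ts).
5. Count corpses in doubles, singles and wild type, with and without irradiation. Do this at 20 °C and after giving mid-L4 animals 24 hours at 25 °C. An interaction can be visible at one temperature and absent at the other.
6. If you want to say that MPK-1 activity itself differs, examine a substrate, such as HTP-1 phosphorylated at S325.

Order both candidates and both tester strains. Then choose a mutant whose extra corpses are suppressed by weak mpk-1, even if its gonads turn out to be the dimmer ones.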